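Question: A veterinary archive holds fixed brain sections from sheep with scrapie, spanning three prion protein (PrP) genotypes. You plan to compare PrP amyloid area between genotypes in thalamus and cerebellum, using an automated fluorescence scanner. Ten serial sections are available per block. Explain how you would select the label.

Model answer: One label must respond evenly to targets that may differ in structure. Whenever detection requires a specific feature, forms without it drop out. RNA sequencing that captures only phosphate-bearing ends, for example, misses cuts leaving hydroxyl ends, and can report a nearby trimmed end instead.

If one genotype's amyloid is the uncapturable form, those sheep will falsely appear to have less.

This remains a suspicion in sheep, but human PrP amyloid can escape oligothiophene dyes. Both pFTAA and HS-84 work on A117V plaques, whereas in F198S cerebellum they can bypass the cores and label a fringe, probably amyloid-β (Aβ). For each genotype and region, I would therefore devote four consecutive sections to thioflavin S, the candidate dye, a mid-region PrP antibody and an Aβ antibody. I would include known dye-positive tissue and keep formic acid off the dye sections. After locating thioflavin-positive, PrP-positive deposits independently, I would accept the candidate only if it reproduced them in every group.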